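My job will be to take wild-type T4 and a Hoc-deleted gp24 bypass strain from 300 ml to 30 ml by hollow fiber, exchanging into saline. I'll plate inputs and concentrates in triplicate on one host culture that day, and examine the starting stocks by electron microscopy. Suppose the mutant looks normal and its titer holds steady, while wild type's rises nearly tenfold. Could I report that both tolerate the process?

Plating variation is the obvious objection, but same-day triplicates on one culture make it a poor explanation for a tenfold gap.

What bothers me is that I'd be judging an incomplete structure at rest, and vouching for it under force. A protective component shows no benefit until there is something to protect against. Plant pathologists run into this with fungal proteins that suppress immune cell death: leave out the trigger for death, and the suppressor appears to do nothing.

My micrographs would be the assay without the trigger, as would the heat and pH tests in which Hoc barely matters. The pump supplies the challenge. And a steady titer in a tenth of the volume means that 90% of the infectious phage is gone, so I'd be calling a heavy loss a success.

T4 missing both gp24 and Hoc can be inactivated during this process. Hoc may stiffen the head, though my result wouldn't prove that. I'll make gravity Sepharose 4B the default for the mutant, and risk only an aliquot on the cartridge. For that pilot I'll track titer times volume, checking the permeate for leakage, a rinse for trapped phage, and an unpumped sample for decay in saline. Any remaining loss peculiar to the mutant I'll report as probable mechanical damage.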